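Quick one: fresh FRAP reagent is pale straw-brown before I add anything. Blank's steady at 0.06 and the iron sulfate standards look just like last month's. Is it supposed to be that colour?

Yes, pale straw-brown is normal and comes from the ferric iron in the mixture. With a steady blank of 0.06 and unchanged standards, you can go ahead and run your samples, subtracting the blank as usual.

A few habits will keep it behaving:

- Mix the working reagent on the day and keep it out of bright light, since the background slowly rises on standing.
- Use clean glass or plastic and keep steel spatulas away from the ferric chloride, because they can introduce ferrous iron.
- Remake it if it turns blue or violet before you add sample, or if the blank keeps climbing. Should a new mix do the same, try fresh water and ferric chloride solution first.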